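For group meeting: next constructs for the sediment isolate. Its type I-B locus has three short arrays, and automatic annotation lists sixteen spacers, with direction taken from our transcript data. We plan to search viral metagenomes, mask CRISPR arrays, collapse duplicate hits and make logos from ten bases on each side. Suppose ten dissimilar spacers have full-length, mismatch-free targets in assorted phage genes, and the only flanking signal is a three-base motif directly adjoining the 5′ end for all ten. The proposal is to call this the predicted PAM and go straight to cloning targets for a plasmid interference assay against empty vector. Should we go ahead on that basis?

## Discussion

A three-base motif at the 5′ end of the protospacer is what I would expect for type I-B, so the question is whether anything in this pipeline could produce one falsely.

Short arrays make me wonder about repeat boundaries, because automatic annotation has few copies to compare. If repeat bases had been included in the spacers, I would expect mismatches at one end of the phage alignments, yet all ten match over their full length. If spacers had been trimmed too far, the missing bases would generally appear as a variable gap between the match and the motif. Here the motif adjoins all ten directly. For it to be a misassigned piece of spacer, ten otherwise dissimilar spacers would have to begin identically, which seems unlikely.

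A reversed array would put the motif on the wrong side and strand, but direction comes from transcripts. Hits to other CRISPR arrays could make a repeat end look like a PAM, but arrays are masked and these targets lie in assorted phage genes. That variety, along with collapsing duplicates, also makes shared ancestry a poor explanation for the common flank.

Ten targets is a small sample, and I would not expect it to reveal every tolerated PAM. Still, agreement at three adjacent positions across ten independent sites is far beyond plausible chance in such a short window. Natural targets reflect acquisition preferences, which can be narrower than interference requirements, but the favoured motif should normally support both. Whether the locus actually interferes is what the assay will establish.

I am fairly confident in calling this the predicted PAM. Yes, go ahead and clone the targets with the motif directly at their 5′ end, and compare them with empty vector as proposed.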